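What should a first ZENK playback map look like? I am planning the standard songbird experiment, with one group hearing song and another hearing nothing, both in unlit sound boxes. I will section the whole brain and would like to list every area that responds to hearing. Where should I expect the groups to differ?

Expect real auditory induction in NCM, caudal mesopallium and fields L1 and L3. You may also see label beside the song nuclei, in somatosensory areas and in the cerebellum, because playback can provoke hopping in darkness and hopping itself induces ZENK there. Half or more of listeners can hop, although that is only a casual observation of male zebra finches in one setup, so check yours on camera.

Film both groups in infrared, score movement before examining tissue, and analyze movers separately. Build your list from awake, still listeners versus still controls.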